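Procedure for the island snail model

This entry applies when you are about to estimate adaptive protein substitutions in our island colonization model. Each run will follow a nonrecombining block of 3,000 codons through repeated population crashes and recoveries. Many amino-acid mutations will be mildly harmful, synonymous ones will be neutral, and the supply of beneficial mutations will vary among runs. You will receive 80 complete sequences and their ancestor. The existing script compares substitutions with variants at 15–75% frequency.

1. **Calculate two McDonald–Kreitman estimates.** Use kA − kS × R, where R = PA/(PS + 1), k counts substitutions, P counts variants in the window, and A and S denote amino-acid and synonymous changes. Use derived frequencies of 15–75%, then all unfixed frequencies from 15% up. In linked 500-codon simulations with constant populations, abundant mildly harmful mutations and frequent sweeps, the first window counts harmful passengers as adaptive and the second reduces this excess. If that carries over, our script will overcount.

2. **Bootstrap whole sequences.** This preserves linkage. If the estimates agree, the window matters little, though both could be biased. If they differ, continue, because the gap cannot choose between them.

3. **Calculate R by frequency class.** Separate unfixed variants into low (under 15%), medium (15–75%) and high (over 75%).

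4. **Obtain WA and WS.** Multiply the number of variants carried by exactly i sequences by i, then average across every i in each class. Include zeros, since omitting them inflates the average.

5. **Calculate and bootstrap the diagnostics.** They are D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

6. **Choose a first attempt.** If D2 is strongly negative and D3 small or negative, suspect two underestimates and try asymptotic McDonald–Kreitman extrapolation. Otherwise, try the wider window if D1 is clearly positive. If D1 is near zero, D2 negative and D3 large, suspect competing beneficial mutations and try 15–75%. This matters because widening can deepen an underestimate.

*How much can I trust the wider window, and what if it doesn't work?*

Even in the constant-size simulations, it can leave some bias and helps less when beneficial mutations compete. Whether it survives our population crashes needs checking. Report both estimates. If signals are mixed or the conclusion depends on the window, rerun the model while logging beneficial fixations, and use whichever window comes closer to that count.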